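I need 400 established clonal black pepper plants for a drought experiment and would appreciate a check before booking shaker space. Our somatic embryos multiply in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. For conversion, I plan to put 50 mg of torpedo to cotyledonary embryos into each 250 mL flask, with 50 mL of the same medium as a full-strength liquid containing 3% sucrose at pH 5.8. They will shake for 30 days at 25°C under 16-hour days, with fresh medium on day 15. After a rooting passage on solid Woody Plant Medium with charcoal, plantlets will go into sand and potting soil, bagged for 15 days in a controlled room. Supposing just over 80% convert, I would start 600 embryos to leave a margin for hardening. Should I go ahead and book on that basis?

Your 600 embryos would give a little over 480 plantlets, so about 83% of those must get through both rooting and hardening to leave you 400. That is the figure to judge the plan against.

Your route is unlikely to reach it, for a reason that limited experimental evidence suggests and the recipe does not reveal. Plantlets converted in 3% sucrose often have feeble taproots, and roughly half can die in soil despite rooting on charcoal medium. You could score 80% conversion and still finish about 150 plants short. Converting in glucose gives much sturdier roots and usually few losses in a controlled room, though why is not established and varieties may differ.

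Book for 600 embryos, but convert them in full-strength, hormone-free liquid Schenk and Hildebrandt medium with 30 g/L glucose and no sucrose, at pH 5.8. Your flask loading, lighting and medium change can stay as they are. Leave the multiplying cultures on 1% sucrose, because 3% glucose suppresses their proliferation. Plantlets with thick taproots at 30 days can go straight into bagged pots.

Run three extra flasks on sucrose alongside, comparing root thickness and branching at day 30 and survival after unbagging, so that you learn whether the advantage holds for your clone. On glucose, 600 embryos should leave you a comfortable surplus from which to choose evenly sized plants.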